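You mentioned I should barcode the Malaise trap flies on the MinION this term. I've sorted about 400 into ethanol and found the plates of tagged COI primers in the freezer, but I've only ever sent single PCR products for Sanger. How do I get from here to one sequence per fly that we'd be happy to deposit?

You'll give each fly its own tag combination by PCR, pool everything into one library, and separate the reads afterwards. Find the tag sheet first and confirm there are enough combinations for five plates, then take one plate as far as a gel.

Give each fly an ID and photograph, and record its well, leaving a blank on each plate. Blot off the ethanol and heat a leg, or a whole small fly, in 20 µl of HotSHOT alkaline solution for 20 minutes at 95 °C. Add 20 µl of neutralising buffer and keep the voucher.

Use 1 to 2 µl in a 12 µl PCR, with 35 cycles annealing at about 45 to 48 °C for Folmer-type primers. Spin the primer plates before unsealing to avoid mixing tags. Check a dozen wells and the blank from each plate on a gel.

Pool 2 µl per well, bead clean, quantify by Qubit, and follow the ligation kit's amplicon protocol. The rapid kit would cut products away from their tags. Run an R10.4.1 cell overnight, basecall at super accuracy, and build consensuses in ONTbarcoder.

Accept sequences with at least 20 reads, the expected length, no ambiguities, clean invertebrate mitochondrial translation and a BLAST match that fits the fly, watching for Wolbachia. Repeat failures with diluted template, then submit to BOLD with photographs and collection data.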